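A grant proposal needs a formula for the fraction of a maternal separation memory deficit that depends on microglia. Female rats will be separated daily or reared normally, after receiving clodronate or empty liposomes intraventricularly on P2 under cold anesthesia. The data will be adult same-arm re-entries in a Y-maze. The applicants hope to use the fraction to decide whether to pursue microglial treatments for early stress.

Define each deficit as separated minus normally reared re-entries. With deficits E for empty liposomes and C for clodronate, the tempting fraction is (E − C)/E.

Introducing uninjected (U) and saline (S) deficits gives E = U + (S − U) + (E − S). These terms represent stress alone, the procedure's contribution and the liposomes' contribution. The last two are hypothetical but cannot be assumed zero, particularly since P2 empty liposomes do lower the amoeboid percentage of microglia.

Measure all four deficits, and apply the fraction to stress alone only if U is clearly positive and close to E.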